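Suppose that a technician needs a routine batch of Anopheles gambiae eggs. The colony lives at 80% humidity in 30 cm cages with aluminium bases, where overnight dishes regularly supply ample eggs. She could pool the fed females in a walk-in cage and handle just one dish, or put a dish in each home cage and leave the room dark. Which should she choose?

An unlit collector on a shiny base raises the question of whether animals can tell the two apart. Confusion becomes costly when the collector is hard to find and the competing surface is vast. Thus, in dark walk-in cages with reflective floors, these mosquitoes often lay on the metal, probably mistaking it for water, and the dish should be dimly lit and near their shelter.

In a 30 cm cage, however, every female is close to the dish, and the regular yields show that collection works. Pooling would add a transfer and give up that advantage.

She should keep the females in their home cages. Two to three days after the blood meal, she puts in dishes of wet filter paper before dusk, lets the lights go out as usual, and collects in the morning. No lamp is needed.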